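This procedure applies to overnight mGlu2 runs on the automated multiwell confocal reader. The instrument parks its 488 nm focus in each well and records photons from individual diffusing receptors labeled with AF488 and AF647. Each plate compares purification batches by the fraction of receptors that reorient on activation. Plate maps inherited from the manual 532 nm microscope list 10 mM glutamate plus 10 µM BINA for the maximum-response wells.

1. Change BINA to 1 µM on the plate map. Its fluorescent background at 488 nm can swamp bursts at the inherited dose. With 10 mM glutamate, the lower amount leaves them detectable and still gives maximal reorientation.

2. Dispense the original volume from a stock one tenth as strong, and use 30 to 100 pM receptor. This holds solvent constant and keeps molecules separate.

3. Read receptor-free wells with and without BINA at run power before leaving. The background has been noted on only one setup and was not quantified. Require much less than 6 kHz for a 0.16 ms interphoton cutoff.

4. Assign each condition its own blank, and deduct rate × burst duration in every channel. This removes bias from detected bursts, although missed ones stay lost.

5. Validate 1 against 10 µM on the green microscope, repeating after changes of detergent, agonist or variant. Score reorientation, because glutamate alone makes closure nearly complete.

6. Log state populations and doses, since raw efficiencies do not transfer between dye pairs.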